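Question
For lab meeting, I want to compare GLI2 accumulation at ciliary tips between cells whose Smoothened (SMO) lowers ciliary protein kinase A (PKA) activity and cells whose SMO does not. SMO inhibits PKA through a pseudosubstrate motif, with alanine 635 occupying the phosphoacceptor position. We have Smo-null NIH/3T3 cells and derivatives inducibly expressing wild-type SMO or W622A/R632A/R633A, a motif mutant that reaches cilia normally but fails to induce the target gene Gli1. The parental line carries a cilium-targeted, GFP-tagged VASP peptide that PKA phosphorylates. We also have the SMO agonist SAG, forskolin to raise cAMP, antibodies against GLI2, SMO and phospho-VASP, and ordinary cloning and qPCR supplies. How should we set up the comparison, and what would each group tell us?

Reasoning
The easy comparison is wild-type SMO against the triple mutant, but that assumes the mutant fails to lower ciliary PKA activity. What I actually know is that it fails to induce Gli1. Defective trafficking is excluded, since it reaches cilia normally. Yet Gli1 lies several steps downstream, and partial PKA inhibition might be insufficient for transcription. Weakened docking could still work at high ciliary SMO concentrations, and SMO might also lower cAMP through inhibitory G proteins or GPR161 removal, routes I know from general Hedgehog biology. I could end up comparing two lines that both lower PKA activity, although findings on which motif mutants still lower it vary from lab to lab.

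Would the null cells do instead? They supply a baseline, but they lack every SMO function. Alanine 635 offers something more specific. A pseudosubstrate inhibits by occupying the kinase without accepting phosphate, so serine there should create a substrate that is phosphorylated and released. A635S is cheap to make and attacks the inhibitory mechanism differently. It could also retain some inhibition, so I have to measure that.

The reporter allows this, provided the derivatives still express it. Resting phosphorylation may be too low to reveal a fall, so I would use a submaximal forskolin dose and measure ciliary phospho-VASP relative to GFP, with and without SAG. Forskolin can itself suppress GLI2 tip accumulation, so GLI2 belongs on parallel coverslips without it.

I will make A635S and compare it with wild-type, triple-mutant and null cells, inducing to similar ciliary SMO levels and scoring phospho-VASP, tip GLI2 and Gli1 with and without SAG. The reporter will define the groups. Wild type should lower phosphorylation and accumulate GLI2, while nulls should ignore SAG. A635S is my best candidate for ciliary SMO without PKA inhibition, though I am only moderately confident.

If a mutant leaves PKA active and fails to accumulate GLI2, that supports a link, whereas normal accumulation would mean the drop is unnecessary. If the triple mutant still lowers PKA activity, it joins the inhibiting group and shows that the measured drop is insufficient for Gli1 induction.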